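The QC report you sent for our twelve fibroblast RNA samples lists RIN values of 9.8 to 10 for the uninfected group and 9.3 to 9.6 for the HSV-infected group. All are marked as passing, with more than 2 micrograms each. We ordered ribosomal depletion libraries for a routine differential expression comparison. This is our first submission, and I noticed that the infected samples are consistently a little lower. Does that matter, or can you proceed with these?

Yes, we can proceed with all twelve, and there's no need to re-extract. RIN values of 9.3 to 10 are excellent, and 2 micrograms is ample. Ribosomal depletion also tolerates far more degradation than this.

A small, consistent drop is unsurprising with HSV, which alters host RNA turnover and adds viral transcripts that can affect the trace used to calculate RIN. It is very unlikely to affect your comparison.

A few things will help with the next stage:

1. Send us the group and replicate for each sample, including which were infected or extracted together, so that the groups can be balanced across library preparation and sequencing.
2. Tell us whether the RNA was DNase treated. Leftover host or viral DNA can end up in these libraries, so untreated samples should have that step first.
3. Have the reads aligned to a combined host and HSV reference. Viral RNA can take a large share of the reads, especially late in infection, so allow enough depth for roughly 30 million host reads per sample.
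4. Leave RIN out of the statistical model, because it tracks infection here and adjusting for it would remove real signal.

When you get the results, bear in mind that HSV lowers host mRNA overall, so standard fold changes describe relative abundance.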